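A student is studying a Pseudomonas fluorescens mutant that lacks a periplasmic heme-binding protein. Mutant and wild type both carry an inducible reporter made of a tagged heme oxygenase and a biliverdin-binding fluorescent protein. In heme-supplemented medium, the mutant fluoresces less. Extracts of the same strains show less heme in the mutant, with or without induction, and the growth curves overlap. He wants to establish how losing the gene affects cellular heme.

**Question 1. What has he shown so far?**

He has shown only that the mutant has less heme when both strains carry the reporter. Uninduced cells can still make oxygenase, which may upset each genotype differently without slowing growth. The deletion alone might even raise heme.

**Question 2. Which experiment answers his question?**

He should grow both genotypes induced, uninduced, and with empty vector, matching medium, heme supply, and harvest time. Chemical heme per unit biomass gives R = mutant / wild type for each condition. Only the empty-vector R estimates the deletion's own effect. He should confirm it by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Disagreement leaves the answer unresolved.

**Question 3. How can he tell whether the construct mattered?**

He should calculate log(R with reporter) − log(R without reporter), with a confidence interval from biological replicates. An interval clearly excluding zero shows dependence on the construct. Blotting uninduced cells for the tag can reveal leakage, although it cannot prove that leakage caused the difference.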